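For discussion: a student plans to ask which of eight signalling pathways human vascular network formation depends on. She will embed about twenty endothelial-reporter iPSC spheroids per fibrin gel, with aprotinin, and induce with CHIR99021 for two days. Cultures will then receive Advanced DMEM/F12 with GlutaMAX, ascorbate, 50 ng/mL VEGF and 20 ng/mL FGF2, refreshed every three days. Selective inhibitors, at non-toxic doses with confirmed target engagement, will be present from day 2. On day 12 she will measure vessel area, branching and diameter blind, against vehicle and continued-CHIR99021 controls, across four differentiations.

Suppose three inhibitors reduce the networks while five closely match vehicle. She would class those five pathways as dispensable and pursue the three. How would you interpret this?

What does a normal-looking network on day 12 tell us? It shows that reporter-positive cells arose, survived and assembled in this particular medium, so the meaning of a negative depends on what the medium does for them.

We can set aside the simplest explanations. Confirmed target engagement argues against inactive drugs, and non-toxic doses make general poisoning an unlikely cause of the three hits. Starting on day 2 spares the initial mesoderm induction. The hits could affect endothelial specification as well as assembly, but both fall within her broad question and can be separated in follow-up. Aprotinin suppresses fibrin breakdown in every arm, which matters mainly if plasmin is among her targets.

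The stronger concern is that we continually supply 50 ng/mL VEGF and 20 ng/mL FGF2. In tissue, several pathways support vessels by making neighbouring cells produce these very factors. Hedgehog and hypoxia signalling, for example, can act through VEGF production. If we block such a pathway while adding its downstream product in abundance, the inhibitor can work perfectly and the network can still match vehicle. Advanced DMEM/F12 also contains insulin and lipid-rich albumin, which may supply overlapping survival signals. A bypassed pathway and an irrelevant one would then give the same area, branching and diameter. Neither the vehicle nor the continued-CHIR99021 control distinguishes them, because both receive the same supplements.

I would pursue the three, but describe the five only as not required with added VEGF and FGF2. Before dropping them, we should make one addition: retest them with those factors reduced to the lowest levels that still support measurable vehicle networks, alongside the full medium. A defect that appears only at low supplementation would point to a masked dependence. I am fairly confident that calling them dispensable risks overreaching, although whether any is actually masked depends on which pathways she chose.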